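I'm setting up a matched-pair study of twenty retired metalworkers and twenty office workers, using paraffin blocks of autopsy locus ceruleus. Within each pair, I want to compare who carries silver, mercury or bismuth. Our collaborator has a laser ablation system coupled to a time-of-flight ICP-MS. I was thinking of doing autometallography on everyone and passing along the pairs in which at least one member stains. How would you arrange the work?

The stain produces grains by developing certain inorganic deposits, while ablation removes tissue and measures its elements in any chemical form. That applies to a time-of-flight instrument too, and the two readouts often disagree. Although the stain is the more sensitive method, roughly half or more of stain-negative cases in adult paraffin locus ceruleus map silver, mercury or bismuth, with silver the commonest. Stained cases can also map none of them.

Your rule would thus treat pairs with two negative stains as having no carriers, when either member might be one. The miss rate may differ with exposure, so you cannot repair the comparison with a standard correction.

1. Commit all forty people to both measurements. If instrument time is short, choose fewer pairs at random before seeing any results.
2. Cut adjacent sections for staining and ablation, plus spares. Locate the nucleus on the stained slide and ablate the same side, since metal varies between sides.
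3. Process both members of a pair together, with occupation concealed. Include a positive control and a processing blank.
4. Extract mercury, bismuth, silver-107 and silver-109 images. Accept signal that follows the anatomy and exceeds the blank, with the silver isotopes in their natural, nearly equal proportions. Suspect artefact if it appears in the blank, lies only at edges or has the wrong ratio.
5. Score stains and maps independently, and retain the cases that disagree.
6. When both are positive, regard the map as a list of candidates. Grains could contain mercury below the mapping limit even when only silver appears. Before naming silver, treat an adjacent spare with potassium cyanide, following your cyanide safety procedures, and repeat the stain. Vanishing grains support silver, and surviving grains point to mercury or bismuth.

Then run your paired comparison on detection by either method, and report each method's results alongside it.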